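A fly geneticist would naturally assume that an inactivated protein does nothing. Yet the disabled version of a protein used to silence synapses can slightly change a neuron's branching, possibly because some activity remains. When that change runs in the same direction as the working protein's, comparing the two understates the effect.

A materials tester might trust bare stainless steel just as readily. During long wet contact, however, steel can greatly reduce the recoverable amount of certain viruses, leaving a good antiviral coating with little to add. Each control supplies some of the very effect it was meant to lack.

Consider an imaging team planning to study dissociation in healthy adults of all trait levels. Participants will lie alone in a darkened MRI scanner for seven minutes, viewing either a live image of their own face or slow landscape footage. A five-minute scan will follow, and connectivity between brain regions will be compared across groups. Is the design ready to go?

Here too, everything rests on one comparator being idle. The landscapes stand where the disabled protein and the steel stood. If they cause detachment, the brain changes accompanying it will occur in both groups and be subtracted, and the team may dismiss a network that really is involved.

There are good grounds for suspicion. Outside scanners, passively watching a nature video alone in a dim room increases depersonalization/derealization (DPDR) in people with average or high trait dissociation. Reading a factual article appears to be a better control, though it still can raise absorption. Neither result is guaranteed inside a magnet.

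The team should therefore pilot seven minutes of reading in the scanner, with matched lighting, alongside the face and landscape conditions. They should record trait dissociation on another day, and DPDR and absorption before viewing, after viewing and after the scan. If readers' DPDR stays steady across trait levels, reading should become the baseline, with landscapes kept only as an additional arm.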